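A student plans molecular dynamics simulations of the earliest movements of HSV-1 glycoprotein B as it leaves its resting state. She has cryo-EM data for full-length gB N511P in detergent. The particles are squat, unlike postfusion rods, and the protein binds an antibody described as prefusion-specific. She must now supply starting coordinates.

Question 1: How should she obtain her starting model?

Answer: She should image wild-type gB and build from its closed class. She can express residues 31–904 with a signal peptide and N-terminal tag in human suspension cells, extract with DDM/CHS at pH 8, and sort the squat particles by 3D classification. About four-fifths should have straight central helices under a sealed apex, although evidence is limited and she should count them. Proline-free S392C/A527C offers a uniformly closed sample, but its cross-link would restrain the motion she wants to simulate.

Question 2: Why are her existing data unsuitable, despite the antibody binding?

Answer: Closed and postfusion gB both require a straight central helix. A proline at 511 therefore probably penalizes both, leaving the kinked, primed intermediate. Her simulation would begin after the opening she hopes to watch. The antibody may simply recognize a surface common to closed and primed trimers.

Question 3: What would reveal this in her current map?

Answer: Compared with closed wild type, it would show a cracked apex, splayed helix tips, a poorly ordered tethering helix, and domain II lowered by nearly two helical turns.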